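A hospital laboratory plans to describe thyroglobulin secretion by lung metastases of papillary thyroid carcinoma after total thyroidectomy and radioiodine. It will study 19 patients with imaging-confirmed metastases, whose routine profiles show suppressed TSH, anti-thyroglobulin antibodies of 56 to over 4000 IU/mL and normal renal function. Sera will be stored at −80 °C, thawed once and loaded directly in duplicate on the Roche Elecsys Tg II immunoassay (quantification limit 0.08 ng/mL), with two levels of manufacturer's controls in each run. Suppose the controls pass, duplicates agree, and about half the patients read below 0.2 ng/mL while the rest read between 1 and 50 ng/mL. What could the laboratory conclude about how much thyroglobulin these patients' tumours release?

After thyroidectomy and radioiodine, serum thyroglobulin comes essentially from tumour, so it is tempting to conclude that half of these patients have metastases that release almost none. That requires the assay to detect the thyroglobulin present, and every patient here has anti-thyroglobulin antibodies.

Elecsys Tg II is a sandwich assay. Autoantibodies bound to thyroglobulin can obstruct its capture or detection antibodies, making results falsely low. The effect can be large, because 1 ng/mL of thyroglobulin is only about 1.5 pM, easily outnumbered by autoantibody, and direct loading does nothing to separate the complexes. Interference depends on epitope and affinity as well as concentration, so even the patient at 56 IU/mL cannot be assumed unaffected, and titres cannot supply a correction factor.

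The quality checks do not address this. The controls lack the patients' antibodies, and both duplicates carry the same bias. Moreover, visible lung metastases usually produce readily measurable thyroglobulin even with TSH suppressed, so readings below 0.2 ng/mL in half the group are themselves suspicious. Some tumours may truly secrete little, but this assay cannot identify which. The readings of 1 to 50 ng/mL may also be underestimates.

The laboratory should remeasure the sera by LC-MS/MS after tryptic digestion, which destroys the interfering antibodies. Even then, very low concentrations may fall below that method's limit, and antibodies may speed clearance from the blood, so an undetectable result would not prove an absence of secretion.

From the planned data, the laboratory could conclude that thyroglobulin is being released in the patients with measurable values, treating those concentrations as lower bounds. It could not quantify how much the tumours release, or classify those reading below 0.2 ng/mL as low secretors or non-secretors.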